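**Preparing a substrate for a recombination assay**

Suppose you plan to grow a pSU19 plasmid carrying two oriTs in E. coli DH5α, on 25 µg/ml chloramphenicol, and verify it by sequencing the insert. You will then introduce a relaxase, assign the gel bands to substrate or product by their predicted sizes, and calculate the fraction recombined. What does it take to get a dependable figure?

**What can go wrong.** Your band assignments assume that the backbone keeps its length. Under chloramphenicol selection, paired-oriT pSU19 plasmids can pick up IS10, a 1.3 kb mobile element from the host, upstream of cat. Substrate and product that carry it both run larger than predicted, so you may misassign them or leave them out of the count. The insert stays the same size, and sequencing it gives no warning.

**What to do.**

1. Change the selection to 10 µg/ml chloramphenicol, starting with the transformation plate and including every broth. This matters most, because drug pressure drives the buildup of the enlarged plasmid. Insertion occurs at both 40 and 25 µg/ml, although its frequency at 25 is unsettled.
2. Save some of the starting DNA as a reference.
3. Miniprep several clones and digest them to separate insert from backbone. Run the reference digest alongside, since even the low dose needs screening.
4. Read the backbone band. It should be 2.3 kb, and it moves to about 3.5 kb with IS10. Reject clones that show both bands as well as those with only the larger one.
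5. Identify any enlargement by sequencing upstream of cat. IS10 sits 53 bp before the coding sequence, flanked by a 9 bp duplication.
6. Take an unaffected clone into the assay, still at 10 µg/ml, and check the backbone again in the DNA you will quantify.

**If IS10 is already there.** The first remedy to try is a fresh start from an unaffected clone at the low dose. Calculate the recombined fraction from preparations whose backbone matches the map.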